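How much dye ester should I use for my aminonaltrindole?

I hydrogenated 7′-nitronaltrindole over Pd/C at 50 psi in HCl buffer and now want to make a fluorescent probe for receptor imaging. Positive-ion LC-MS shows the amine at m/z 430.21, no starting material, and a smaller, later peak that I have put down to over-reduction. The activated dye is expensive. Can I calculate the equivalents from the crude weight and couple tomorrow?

Best answer: Identify that later peak first, because it may be a chlorinated amine that will consume dye and give you a second fluorescent conjugate. Pd/C and hydrogen often remove aryl chlorine, but with this substrate the HCl can supply chlorine that ends up in the product, probably on the phenol ring.

Replacing hydrogen with chlorine adds 33.96, so extract m/z 464.17 and 466.17 from your positive-ion run. A monochlorinated amine gives both ions together at about 3:1, normally at a different retention time from the target. Over-reduction would instead give 432.23. Avoid relying on negative mode, where a chloride adduct of the good amine also gives 464/466.

If the pair is there, remove that material and calculate the dye charge from the purified amine, allowing for its salt form. The evidence for this side reaction is qualitative and limited to this substrate, so you will have to measure your own level. For the next batch, hydrogenate the free base with acetic acid in place of HCl.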